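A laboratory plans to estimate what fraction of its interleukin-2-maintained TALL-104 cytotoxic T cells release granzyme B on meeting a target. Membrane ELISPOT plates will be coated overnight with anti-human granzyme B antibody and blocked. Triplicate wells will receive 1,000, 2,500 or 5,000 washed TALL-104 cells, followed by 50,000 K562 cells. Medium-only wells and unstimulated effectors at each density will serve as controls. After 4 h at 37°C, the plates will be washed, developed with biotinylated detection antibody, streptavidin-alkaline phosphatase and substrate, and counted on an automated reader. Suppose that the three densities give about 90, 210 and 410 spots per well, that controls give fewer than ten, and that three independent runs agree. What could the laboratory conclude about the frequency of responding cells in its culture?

If this estimate were wrong despite clean controls, I would look first at whether the spots came from effectors, since there are no K562-only wells. However, a fixed number of targets would add a constant background, and your counts fit about 0.08 spots per effector with an intercept of only ten. That leaves little room for a target contribution. The same linearity argues against serious spot merging or competition for targets.

The controls also cannot see responders that leave no spot. Granzyme B is secreted into a synapse, and only the portion that escapes can be captured, so weak responders may be missed. Some effectors may never meet a target, although ten to fifty targets per effector over four hours should give most the opportunity. These losses would make the count conservative, but nothing here suggests that the assay is failing.

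The three densities give 9.0%, 8.4% and 8.2% before background subtraction. You can conclude that about 8% of plated TALL-104 cells, or one in twelve, release detectable granzyme B in response to K562 within four hours under these conditions. That is a sound assay-defined frequency, though it does not show that the remaining cells are incapable of responding.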